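## Vessel shape changes cladoceran grazing

At equal volume, Daphnia and Moina clear algae more slowly in tall, narrow vessels than in shallow, wide ones. They also rest more and swim more slowly. This happens even when oxygen and grazer-free algal densities match, so the usual controls give no warning.

Deepening the water at a fixed diameter lowers clearance, whereas widening the vessel at a fixed depth generally raises it. A few centimetres is enough. Matching volume alone therefore does not make assays comparable, and an apparent volume effect can depend on which dimension you enlarged.

## Possible causes

One possible cause is that animals in tall vessels spend more effort swimming against gravity, slow down and meet less food. An untested alternative is that shaking resuspends algae less well in these vessels, leaving less food within reach. Keep algae evenly suspended, but do not assume that this removes the effect.

## Compare vessels before switching

If you must change vessels or fill volume, measure clearance in both setups simultaneously. Start with six grazed and six grazer-free vessels each, matching animal size and density, food, light and mixing. Decide beforehand what difference would matter.

If the confidence interval excludes differences that large, use either setup under those conditions. If clearance differs enough to matter, keep one setup or include geometry as a factor. If the result is inconclusive, add replicates. This comparison detects a difference between setups without identifying its cause.

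## When volume must change

First try holding the ratio of water depth to internal diameter constant. For example, doubling the volume means multiplying both dimensions by 1.26. Absolute depth and width still change, and matching ratios is not established to equalise clearance, so repeat the comparison with the scaled vessels. If volume is your research question, test each volume at the same two or more ratios.

## Where shape needs attention

The effect is established for young Daphnia magna and Moina micrura eating ample green algae in intermittently shaken water about 3–6 cm deep and 7–10 cm wide. With other vessel sizes, animals, food levels or mixing, run the comparison before treating vessels as interchangeable.

Grazing comparisons within one unchanged setup need no shape correction, although the rates apply to that setup. Whenever you can, use identical vessels, fill depth and mixing for every clearance rate you intend to compare.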